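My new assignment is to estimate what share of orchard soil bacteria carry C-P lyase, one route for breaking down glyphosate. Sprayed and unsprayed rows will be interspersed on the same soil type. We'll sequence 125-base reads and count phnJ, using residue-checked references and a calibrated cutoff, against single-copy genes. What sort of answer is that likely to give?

Anyone would first ask whether soil differences confound the treatment, but interspersed rows on one soil deal with that. I'm less comfortable with letting a solitary diagnostic speak in such a diverse community. Specificity is established against a short list of alternatives, and whatever was left off that list may pass as well. Supposedly specific PCR primers for the fungus Verticillium dahliae also amplify a similar-looking fungus, for reasons unknown, so the species gets named too often.

My search profile is the primer pair, and soil's many uncharacterised proteins are the untested fungi. Some may resemble PhnJ across forty residues. I therefore suspect the percentages will be too high and any fold difference too small, inviting the conclusion that carriers are plentiful everywhere and spraying hardly matters.

In marine data, even well-curated, well-tuned searches can put phnJ an order of magnitude above its essential partner phnI, with opposing trends, probably through stray matches. That doesn't tell me the size of any error in soil, or which subunit my database might inflate. To find out, I'll count phnI and phnM alongside it, with length and copy corrections. Ratios should be near one, with the same taxa behind each gene and the same response to spraying. For any excess, I'll look for reads piled on one reference segment and try a higher identity cutoff. I won't claim a change in pathway prevalence until the three concur.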